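It is easy to dismiss a transposon insertion with few reads as spurious. Yet when insertions in pooled plants are found by PCR and sequencing, equally real ones give vastly different counts, probably because neighbouring sequence affects amplification and alignment. The general point is that ease of recovery can masquerade as abundance, and can do so reproducibly.

**Exercise.**

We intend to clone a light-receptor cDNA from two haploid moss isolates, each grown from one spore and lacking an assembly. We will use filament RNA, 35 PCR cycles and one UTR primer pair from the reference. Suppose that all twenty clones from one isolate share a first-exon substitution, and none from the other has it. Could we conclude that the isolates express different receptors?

**Solution.** The claim rests on absence after a single amplification. Small disadvantages multiply with each cycle, so an abundant template may never be sampled. An unseen transcript would be the equivalent of the weakly recovered insertion. Both isolates might express both forms, with UTR differences favouring a different one in each, and we would report a false distinction. Haploidy excludes a second allele but allows a second copy.

In inbred flowering plants, transcripts from duplicated first exons can amplify so unevenly, owing to their 5′ UTRs, that switching primers switches the majority. For moss this remains a possibility to test before concluding anything. Amplify both isolates from the start with two non-overlapping forward primers, each alone with the same reverse primer, and tally about twelve clones per reaction. Agreement would support the difference, although a divergent copy could escape both. If they disagree, sequence the locus and upstream region, and assign every form to a genomic copy before comparing isolates.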